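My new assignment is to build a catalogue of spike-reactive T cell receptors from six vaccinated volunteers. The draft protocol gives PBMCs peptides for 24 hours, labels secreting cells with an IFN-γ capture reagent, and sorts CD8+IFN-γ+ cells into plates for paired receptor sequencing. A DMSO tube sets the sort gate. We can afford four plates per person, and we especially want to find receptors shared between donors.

A cell secreting IFN-γ after a day with peptides need not have recognised any of them. IFN-γ from the specific cells draws in MAIT, γδ and NK cells, and together they can make up most secretors. I could waste many wells on them. Worse, MAIT cells are mostly CD8+ and have semi-invariant receptors, so they would resemble shared spike clonotypes.

The DMSO tube cannot warn me, since nothing starts the cascade there. Adding CD69 would simply select the same bystanders.

I will therefore cut stimulation to about eight hours. If sorter bookings force 24, I will take live CD3+ singlets, reject TCRγδ+ and MR1/5-OP-RU tetramer-positive cells, and only then gate CD8 and captured IFN-γ. The control gets the same gates.

I don't know how large the effect is with capture reagents, so I will first try both durations and identify the secretors by lineage. I will also check the sequences for MAIT-type alpha chains before calling anything a shared spike receptor.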